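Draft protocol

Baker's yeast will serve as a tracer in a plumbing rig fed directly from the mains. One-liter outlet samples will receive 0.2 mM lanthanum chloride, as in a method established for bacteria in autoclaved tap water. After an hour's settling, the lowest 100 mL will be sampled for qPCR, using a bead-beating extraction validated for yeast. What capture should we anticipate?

Comments

The tough yeast wall is the obvious concern, but your extraction already deals with it. Less obviously, the method's record comes from sterilized water, and yours is untreated. Preparing a clean test material can alter properties that a separation relies on, so its performance may not carry over.

With bacteria, lanthanum flocculation that succeeds in autoclaved tap water can give no enrichment in fresh, probably for lack of alkalinity. I suspect the same risk for yeast, which would make you underestimate how much tracer passes through the rig. I can't give a figure, particularly as yeast may partly settle unaided.

Bicarbonate greatly improves bacterial capture, by an amount that varies with species, whereas setting the pH between 7 and 9 doesn't. Test whether it helps yeast:

1. Spike replicate liters of non-autoclaved rig water.
2. Add sodium bicarbonate to 0, 10 or 20 mM (1.68 g per liter for 20 mM).
3. Then add lanthanum to 0.2 mM, mix for 20 minutes and settle for 60.
4. Measure total yeast DNA in the lower 100 mL and the upper 900 mL.
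5. Adopt a dose that puts over 60% in the lower phase, or use membrane filtration if none does.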